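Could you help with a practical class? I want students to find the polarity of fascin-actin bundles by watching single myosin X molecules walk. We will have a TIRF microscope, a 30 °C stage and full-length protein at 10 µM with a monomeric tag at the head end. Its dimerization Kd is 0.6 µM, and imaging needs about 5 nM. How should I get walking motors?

Notice how far the concentration falls between tube and slide. Dilution cuts the formation of new complexes at once, but existing ones disappear at their own rate, which affinity alone doesn't tell you. Your stock is mostly dimers, so the equilibrium figure of under 2% at 5 nM could badly undersell it and send you off on needless cloning.

The protein you have will do. Full-length myosin X gives ample runs when loaded straight after dilution, probably because dimers outlast the transfer. It needs neither cargo nor a zipper, and despite autoinhibition enough molecules are active.

Hand out the stock undiluted. Have students finish their chambers first, then dilute to 5 nM in buffer with 50 mM KCl and 1 mM ATP and load at once, making a new dilution for every chamber. A few minutes at 5–10 frames per second should show runs heading towards the barbed ends.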